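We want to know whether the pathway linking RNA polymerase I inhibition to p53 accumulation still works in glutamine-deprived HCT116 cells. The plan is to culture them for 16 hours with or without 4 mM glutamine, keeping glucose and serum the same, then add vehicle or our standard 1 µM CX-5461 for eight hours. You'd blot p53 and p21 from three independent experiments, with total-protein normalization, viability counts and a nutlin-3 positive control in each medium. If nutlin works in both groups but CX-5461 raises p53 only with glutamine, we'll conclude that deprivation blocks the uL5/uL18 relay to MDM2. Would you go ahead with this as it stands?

Your conclusion requires that starved cells can still accumulate p53, that CX-5461 delivers the same insult in both media, and that its effect in fed cells runs through uL5/uL18. A comparable nutlin response would largely settle the first point, since it requires continued p53 synthesis and MDM2-dependent turnover. Viability counts and total-protein normalization cover cell loss and loading. However, nutlin acts directly on MDM2, so it says nothing about the signal CX-5461 generates upstream.

That signal is the difficulty. At 1 µM, CX-5461 also poisons topoisomerase II and causes replication stress, which can stabilize p53 through ATM and ATR. Sixteen hours without glutamine is likely to reduce DNA synthesis substantially in HCT116. Fed cells could therefore replicate into drug-induced lesions and raise p53, while starved cells suffer less damage and stay quiet. Both would remain viable and respond to nutlin. You would get exactly your predicted pattern with the relay intact, and three repeats would simply reproduce it.

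Starvation can also lower Pol I transcription before the drug arrives. If little rRNA synthesis remains to be inhibited, the drug may free little additional uL5/uL18–5S RNA complex, leaving a functional relay with no new input. Blots of p53 and p21 cannot distinguish either explanation from a block.

I would not go ahead as it stands, because there is a substantial risk of blaming the relay for a difference in the stimulus. Make about 5 nM actinomycin D the main trigger, and confirm by uL5 knockdown that its p53 response in fed cells depends on the relay. Also measure nascent rRNA synthesis, for example with a short EU pulse, with and without drug in both media. If starved cells retain appreciable transcription, lose it on treatment and still fail to raise p53 while responding to nutlin, you will have good grounds to say that deprivation impairs this pathway.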